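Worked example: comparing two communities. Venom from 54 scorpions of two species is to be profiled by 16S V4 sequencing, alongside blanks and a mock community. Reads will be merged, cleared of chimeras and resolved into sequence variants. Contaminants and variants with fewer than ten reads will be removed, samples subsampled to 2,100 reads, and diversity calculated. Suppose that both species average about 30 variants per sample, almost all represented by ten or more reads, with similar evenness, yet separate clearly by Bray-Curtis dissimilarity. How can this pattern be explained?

Consider what happens to one bacterium's 16S sequence on its way into your table. Once the cell is lysed, it can no longer grow or respond, and its DNA simply has to be recovered, copied and drawn into the final 2,100 reads. Lysis and primer biases affect its chances, but the same organism should fare similarly from either host, and your mock community checks for gross distortion.

The subsampling step is where you might worry about losing it. A variant making up 0.5% of a sample expects about ten reads and has far less than a one in a thousand chance of being missed. Even at 0.1%, it is detected nearly nine times in ten. For depth to distort the comparison, much of the community would need to lie below that level, and you would then expect many variants seen only once or twice after subsampling. Instead, you have about 30 variants averaging 70 reads each, with almost none near the detection limit. The earlier ten-read filter removes the very rarest sequences, so your richness describes the retained community, but Bray-Curtis is driven by abundant variants and would barely notice that tail. Random subsampling would not create a clear split by species.

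The pattern is best explained by two communities with similar structure but different composition. Richness and evenness ignore which variants are present, whereas Bray-Curtis compares their abundances one by one. Each species could carry 30 variants with none shared, or the same 30 with different ones dominating, and still have identical alpha diversity. Look at which variants contribute most to the dissimilarity, and use a presence-absence measure such as Jaccard to distinguish replacement from shifts in abundance. Host physiology, diet or habitat could underlie the difference, although these data do not choose among them. The depth of 2,100 reads is adequate for this conclusion.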